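The same pathogen inoculum, scored at the same cutoff, can defeat a resistance gene in the greenhouse and leave it effective in the field. In wheat common bunt, several differential lines (testers carrying one resistance gene each) that stay at or below 10% diseased heads outdoors exceed that cutoff after long, constant cold vernalization and greenhouse growth. Rejecting genes on the indoor result alone discards resistance that works in the field against that inoculum. The usual safeguards miss this: highly resistant cultivars stay resistant, susceptible ones are heavily diseased, and the indoor and field scores of breeding lines correlate well. Be alert whenever a fixed cutoff turns an indoor screen into a verdict about field resistance.

1. Compare settings before rejecting a gene. For one season, grow the lines you depend on and a susceptible control both indoors and in a local field, using one inoculum batch and similar plant numbers. Compare pass or fail line by line, rather than relying on the overall correlation.

2. For the field side, a workable bunt protocol is to coat seed with local spores at 0.75 g per 100 g and sow in autumn, in two randomized blocks with about 140 plants per plot. Count any head with a bunted spikelet as diseased, and score a line as failing above 10%.

3. Where verdicts conflict, the first thing to try is letting the field decide. Treat an indoor-only failure as unconfirmed, retest it for a second field season, and meanwhile keep the gene in combination with other effective genes. A field pass does not establish that the gene will hold at other sites or over time.

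4. Keep using the greenhouse for rough ranking and for selecting resistance already known to show in both settings. Some major resistance loci show clearly indoors, but other major genes fail the cutoff there, and a locus with a moderate field effect can go undetected.

A possible explanation is that prolonged cold followed by greenhouse growth favors infection and weakens particular genes. Alternatively, more efficient infection indoors could expose virulent races that are rare in the inoculum. The mismatch is known for one spore mixture, one indoor regime and one field site, so for other regimes, inocula or diseases, run the comparison before assuming either agreement or disagreement. If the verdicts agree, keep screening those genes indoors. If a gene fails only indoors, keep it and retest it in the field.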